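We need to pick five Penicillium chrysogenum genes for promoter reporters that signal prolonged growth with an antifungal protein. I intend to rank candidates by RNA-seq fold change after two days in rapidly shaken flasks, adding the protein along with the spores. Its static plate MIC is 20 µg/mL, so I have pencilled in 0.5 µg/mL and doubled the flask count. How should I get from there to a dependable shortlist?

Your shortlist depends first on the dose, because MIC/40 may leave nothing to sequence. In shaken cultures treated from inoculation, growth can fail near MIC/60, and even MIC/130 can remove about 95% of it. Such stunted mycelium could fill your ranking with markers of delayed development. Evidence for this shift is slim, so measure it in your strain.

Under your final flask conditions, test twofold dilutions from 1.25 down to about 0.02 µg/mL alongside an untreated culture, extending the range until you bracket partial growth. Weigh the harvests and choose a reproducible inhibition, preferably a mild one if you find it. Divide the mass needed by the treated yield and round up to get flasks per replicate. Before sequencing, confirm that the treated-to-control biomass ratio agrees with the pilot.

Then rank genes that are consistently induced, and check the leaders by qPCR in younger untreated mycelium to weed out developmental markers. Do not substitute a short treatment of established cultures, since genes induced that way can be repressed during prolonged exposure.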